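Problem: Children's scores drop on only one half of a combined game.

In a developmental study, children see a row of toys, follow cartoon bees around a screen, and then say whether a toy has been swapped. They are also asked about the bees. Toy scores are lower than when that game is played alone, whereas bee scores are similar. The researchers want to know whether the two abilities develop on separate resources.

This pattern can arise when one game sits inside the other's waiting period. Children may prioritise the bees, leaving toy memory to pay, however carefully difficulty is matched.

Introduce the toys and target bees together, cover the toys during flight, and present both test displays simultaneously. Only then announce the one randomly picked question. Compare each score with solo play on the same screens, looking for losses in both. Evidence for this remedy is thin, so pilot it at your ages and inspect each child's pattern before claiming independence.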